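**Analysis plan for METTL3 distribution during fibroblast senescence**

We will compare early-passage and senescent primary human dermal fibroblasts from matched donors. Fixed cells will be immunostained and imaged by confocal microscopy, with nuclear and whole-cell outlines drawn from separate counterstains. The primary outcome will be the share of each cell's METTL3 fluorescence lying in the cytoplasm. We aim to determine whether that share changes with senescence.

Images for the primary outcome will be acquired with Proteintech 15073-1-AP at 1:100, which stains both METTL3 pools in established cell lines. Abcam ab195352 is excluded from imaging because, in such lines, it yields nuclear staining with little cytoplasmic signal, notwithstanding its knockdown validation. Similar behavior here would push both groups toward zero and conceal a difference. Since the effect's reach into primary cells is unresolved, we will verify detection in our fibroblasts.

At each passage stage, cytoplasmic fluorescence must decrease after METTL3 depletion to qualify for analysis. We will also immunoblot marker-verified nuclear and cytoplasmic fractions, for which ab195352 is acceptable. Unstained cytoplasm accompanied by a distinct cytoplasmic band will be recorded as failed detection. Where cells tolerate transfection, anti-Myc staining of Myc-tagged METTL3 will provide supporting evidence.

Using background-corrected integrated intensities, we will calculate cytoplasmic signal divided by the sum of cytoplasmic and nuclear signal, then compare stages within donors. We will declare redistribution when the 15073-1-AP measurements and fraction blots change in the same direction.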